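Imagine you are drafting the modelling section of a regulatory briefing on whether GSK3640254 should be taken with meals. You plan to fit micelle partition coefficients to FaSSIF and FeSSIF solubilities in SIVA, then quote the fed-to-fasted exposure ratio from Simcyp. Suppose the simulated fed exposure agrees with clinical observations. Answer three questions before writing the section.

**Does that agreement justify quoting the ratio?**
No. Standard-media coefficients can match fed exposure while overestimating fasted exposure, making meals seem less important than they are.

**What should replace them?**
Measure solubility with cholesterol and oleic acid added, the latter roughly halving the fasted value. Use pH 6.5 fasted and about pH 5 fed, after 24 hours at 37 °C. Fit neutral and ionized coefficients jointly, excluding standard-media results.

**What should the briefing say?**
Disclose that fed solubility's pH dependence remains uncaptured, and support the dosing instruction with the supplemented fit, which predicts fasted exposure better.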